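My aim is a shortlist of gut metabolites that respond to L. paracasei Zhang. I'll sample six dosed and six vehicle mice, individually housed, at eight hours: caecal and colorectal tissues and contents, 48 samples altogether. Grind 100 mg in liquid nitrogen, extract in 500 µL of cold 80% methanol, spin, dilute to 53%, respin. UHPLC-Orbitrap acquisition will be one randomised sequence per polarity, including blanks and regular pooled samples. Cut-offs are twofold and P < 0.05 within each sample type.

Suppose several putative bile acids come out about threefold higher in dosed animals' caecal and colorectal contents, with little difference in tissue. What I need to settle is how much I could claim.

Your comparison relies on extraction and ionisation errors cancelling between groups. They would not cancel between tissue and contents, but you are comparing like with like, and randomisation and pooled samples cover drift. Dosing could still change the water content or ion suppression of the contents. However, water alone would have to shift solids from, say, 20% to 60% of wet weight, which is implausible here. Suppression can distort one peak, but is unlikely to shift several bile acids threefold at different retention times.

Do check that these really are several compounds. Bile acids have many isomers, and adducts and in-source water losses can make one molecule appear as multiple features. Grouping co-eluting features and inspecting fragmentation could shorten your list or change its names, though the underlying difference would remain.

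You could claim that several putatively annotated bile acids had about threefold higher relative abundance in caecal and colorectal contents eight hours after Zhang dosing than after vehicle, with no clear change detected in tissue. That is a sound shortlist, and the tissue result does not undermine it, since luminal and tissue pools can differ. Agreement between the two sites is supportive, although they are connected compartments in the same mice. Present the hits as exploratory, with false discovery rates alongside your cut-offs, and confirm the leading ones by targeted measurement against authentic standards. These data would not distinguish bacterial bile acid metabolism from altered secretion, absorption or transit, or establish a lasting effect.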